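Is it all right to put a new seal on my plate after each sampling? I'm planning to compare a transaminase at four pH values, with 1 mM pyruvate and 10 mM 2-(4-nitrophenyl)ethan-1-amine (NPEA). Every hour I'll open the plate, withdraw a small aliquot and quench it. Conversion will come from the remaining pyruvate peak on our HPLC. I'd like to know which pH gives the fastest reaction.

Best answer: Yes, change the seal as often as you need.

The seal matters in an NPEA assay when the red precipitate is what you measure. In that version, the plate is shaken upside down, and the solid builds a transparent layer on the clear adhesive film. You turn the plate upright and read it at 440 nm, with a near-linear response from 0.1 to 1.0 mM product. Replacing the film then throws away the signal.

Your number comes from pyruvate, which is dissolved in the liquid you inject. Red material on a used seal takes nothing away from that measurement.

Follow ordinary sampling practice. Spin the plate briefly before opening it so that droplets return to their wells. Quench every aliquot the same way, and remove protein and solids before injection. Use pyruvate standards to convert peak areas, and include a control without enzyme at each pH. Conversion is 1 − (remaining pyruvate / starting pyruvate).

Incubate upright, reseal after each sample, and pick the pH with the steepest early fall in pyruvate.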